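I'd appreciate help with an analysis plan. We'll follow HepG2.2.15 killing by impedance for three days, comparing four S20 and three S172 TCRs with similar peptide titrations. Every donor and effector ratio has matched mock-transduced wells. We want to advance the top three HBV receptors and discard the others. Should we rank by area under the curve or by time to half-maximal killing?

Donor alloreactivity is the familiar complication, and your mock wells will account for it.

Both metrics, however, pool different specificities on one target. Killing reflects how much ligand the cell offers as well as receptor quality, so the ranking may mostly sort epitopes.

Expect yours to favour S20. An S172 receptor can leave HepG2.2.15 untouched yet recognize S-transfected HLA-A2 HeLa and kill HepG2-SML, which expresses more envelope. Antigen shortage plus modest avidity is one possible reason, and cell background is another. Either metric could put three useful receptors at the bottom.

Don't discard any for a flat curve on this line alone. Include those two extra targets from the beginning, so that antigen level and background both vary, along with antigen-negative counterparts. Titrate TCR-positive cells from 1:1 to 1:50 and collect supernatants for IFN-γ. Then compare areas under the curve within each epitope, using only targets that at least one receptor against it recognizes specifically.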